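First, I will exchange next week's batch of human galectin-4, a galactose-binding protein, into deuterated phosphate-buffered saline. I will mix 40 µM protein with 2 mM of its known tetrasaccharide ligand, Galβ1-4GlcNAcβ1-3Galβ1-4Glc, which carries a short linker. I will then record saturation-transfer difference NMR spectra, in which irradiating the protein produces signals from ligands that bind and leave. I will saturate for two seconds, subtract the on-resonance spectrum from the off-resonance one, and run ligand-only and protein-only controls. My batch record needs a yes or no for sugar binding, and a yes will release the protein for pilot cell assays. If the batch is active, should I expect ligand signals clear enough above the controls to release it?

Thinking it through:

Galectins generally bind sugars of this kind weakly, with dissociation constants from tens of micromolar to the low millimolar range, which suits saturation transfer. With 2 mM ligand, a constant of 200 µM would fill about nine tenths of the sites, and even 2 mM would fill about half. Weak binding is therefore unlikely to hide an active batch. Very tight binding could, because the ligand would leave too slowly, but an association rate of a million per molar per second and a 200 µM constant imply about 200 departures per second. Each site could then pass saturation to many molecules during your two seconds, and the fiftyfold ligand excess provides a suitable pool to accumulate it.

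Protein size could limit the signal if saturation spread poorly. Galectin-4 is about 36 kilodaltons, with two linked binding domains, and tumbles slowly enough for useful spin diffusion. At 40 µM you have ample protein, while deuterated buffer reduces the water signal and saturation losses to solvent.

A false yes could come from irradiating the ligand directly, particularly if its linker has protons near the irradiation frequency. The ligand-only spectrum would expose that, along with subtraction artifacts. Residual protein resonances could also appear in the difference spectrum, but your protein-only control identifies them. Overlap among the sugar resonances would hinder mapping individual contacts, yet it hardly matters for a yes or no.

Nonspecific contact with damaged protein is conceivable at millimolar concentrations. However, a neutral, highly water-soluble sugar with a short linker has little tendency to stick, and this is an established ligand. Signals from its sugar protons would be reasonable evidence of binding for the modest purpose of starting pilot assays.

If the batch is active, you should very likely see ligand signals clearly above both controls. Run the experiment as planned, and record a yes and release the protein when you see them.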